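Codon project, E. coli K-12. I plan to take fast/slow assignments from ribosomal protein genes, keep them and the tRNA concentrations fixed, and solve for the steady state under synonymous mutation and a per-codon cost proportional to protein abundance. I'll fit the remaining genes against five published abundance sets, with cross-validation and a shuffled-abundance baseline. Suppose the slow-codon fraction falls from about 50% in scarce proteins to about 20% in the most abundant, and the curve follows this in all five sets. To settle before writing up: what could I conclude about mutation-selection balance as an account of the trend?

My first question is whether I can hold the tRNA pool and codon preferences fixed, given that they coevolve with codon usage. That would mislead me if preferences shifted about as fast as synonymous sites turn over, leaving genes chasing a moving target. But a change in tRNA supply affects translation of thousands of genes at once, which strongly constrains it, and the major preferred codons are largely shared between E. coli and Salmonella despite extensive synonymous divergence. Each gene therefore sees a nearly constant background. Fixing it means that I can't explain how the preferences arose, but I can still explain how genes respond to them.

I also wonder about circularity, since ribosomal proteins are abundant and supply my definition of fast. Leaving them out of the fit removes the direct overlap, and their codons don't dictate the shape of the curve across the other genes. What remains is a limit on interpretation: codons favoured for accuracy, or for a mixture of accuracy and speed, could give much the same abundance-dependent cost.

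I could therefore conclude that mutation-selection balance is a sufficient quantitative account of the average trend. Mutation and drift keep slow codons near 50% where selection is weak, and a cost that grows with abundance pushes them down to about 20%. Cross-validation and the shuffled baseline would show that the relationship is predictive, and the five sets would show that it is robust to the choice of abundance measurements. I would write it up that way, stating that it is conditional on the present tRNA pool and that the fit doesn't identify the physical source of the cost.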